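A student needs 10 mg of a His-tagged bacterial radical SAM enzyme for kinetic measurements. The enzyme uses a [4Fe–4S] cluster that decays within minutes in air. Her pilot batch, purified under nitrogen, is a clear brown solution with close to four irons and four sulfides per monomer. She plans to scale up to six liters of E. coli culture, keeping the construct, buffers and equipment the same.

She should scale up under nitrogen. Excluding oxygen deserves reconsideration when it costs soluble protein: His-tagged mouse ISCA1 can precipitate in a glovebox yet remain soluble in air with a transferable [2Fe–2S] cluster. Laboratories report mixed results on this, so each protein needs its own check. Here the pilot has supplied one. The enzyme stays dissolved and loaded under nitrogen, and air is known to destroy its cluster, so an aerobic trial offers nothing. She should confirm solubility, iron and sulfide in the large batch, then measure the kinetics anaerobically.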